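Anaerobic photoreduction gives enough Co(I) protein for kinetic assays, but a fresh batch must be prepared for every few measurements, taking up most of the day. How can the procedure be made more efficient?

Try making one large batch and freezing single-use aliquots.

1. Photoreduce until the 390 nm band plateaus, seal aliquots anaerobically, and store them in liquid nitrogen in suitable cryovials. Thaw one in the glovebox and check its spectrum and activity before committing the rest.
2. If freezing fails, keep a deoxygenated Co(II) stock with 5-deazaflavin and EDTA, and illuminate portions in the assay cuvette as needed, provided the assay tolerates both.
3. Speed up reduction with a bright LED near 400 nm, a short light path and cooling.
4. If decay is what limits each batch, keep it cold and degas plasticware overnight. If you use Tris, exchange some protein into phosphate and compare decay at 390 nm. Tris can shorten Co(I) lifetime even without oxygen, though this may depend on the protein.

Titanium(III) citrate is a quick alternative if it reduces your protein and you can desalt afterward. Either way, have all assays ready before reducing.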